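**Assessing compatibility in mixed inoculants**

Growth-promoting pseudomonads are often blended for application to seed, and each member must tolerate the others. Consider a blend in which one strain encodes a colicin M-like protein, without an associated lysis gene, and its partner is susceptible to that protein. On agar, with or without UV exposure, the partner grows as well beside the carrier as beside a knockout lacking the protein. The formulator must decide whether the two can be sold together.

These counts cannot establish compatibility. Even an induced bacteriocin may stay inside its producer until drying, such as occurs on seed, lets it escape. Therefore, establish both mixtures overnight on filter discs, hold the discs off the agar at about 33% humidity for four hours, and let the survivors regrow, unrinsed, on fresh agar for 28 hours. Compute log10(partner CFU with knockout / partner CFU with carrier). Values above zero reveal antagonism. This behaviour is known from syringacin M and may not generalise, so include undried mixtures for comparison.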